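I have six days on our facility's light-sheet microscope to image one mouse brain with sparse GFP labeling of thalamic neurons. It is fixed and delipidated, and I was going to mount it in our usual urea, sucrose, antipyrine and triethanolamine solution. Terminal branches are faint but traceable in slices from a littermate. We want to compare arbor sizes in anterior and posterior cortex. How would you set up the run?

The change that matters most is adding 1% (w/w) EDTP (Quadrol) at every stage from index matching onward. Your faint terminals will lose fluorescence simply by sitting in the chamber, so whichever end you scan last may seem to have smaller arbors. Lowering the laser cannot prevent that. With EDTP, expect around 40% more signal and a slower decline.

For each 100 g, combine 25 g urea, 22.5 g sucrose, 22.5 g antipyrine, 10 g triethanolamine, 1 g EDTP and 19 g water, then confirm the refractive index. Keep the brain in this at 25 °C, away from light, with fresh solution daily until it is clear. Use it to make your 2% agarose, set that at 4 °C, and fill the chamber with the same solution so the EDTP stays in.

Evidence for runs this long is mostly descriptive, so try your littermate slices first. Compare signal loss over six days in the new mixture, your usual one and a pH-matched control. Protection is incomplete, so use modest exposures and retake tile one before unmounting.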